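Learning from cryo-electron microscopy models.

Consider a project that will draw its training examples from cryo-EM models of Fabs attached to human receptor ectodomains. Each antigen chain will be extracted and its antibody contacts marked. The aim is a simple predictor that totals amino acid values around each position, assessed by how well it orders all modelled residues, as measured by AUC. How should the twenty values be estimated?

The key choice is the reference population, which should contain every residue outside the epitope. Group the antigens by homology and, using training groups only, compute p(a) = log[E(a)/B(a)]. Here E(a) and B(a) are the fractions of epitope and reference residues belonging to amino acid type a. A position's score is the weighted total of p within about 22 Å of its Cα, with weights running from 1 at the centre to 0.2 at the rim. Subtracting a tuned count of neighbours in the side-chain-facing hemisphere adds around 0.01 AUC.

It is tempting to count only residues that an antibody could touch. For chains from antibody-bound structures, however, doing so lowers all-residue AUC, increasingly with stricter thresholds. A 10% relative accessibility threshold costs nearly 0.1, and refitting the exposure correction does not close the gap. The table probably loses its ability to distinguish surface from interior, although smaller counts may also matter.

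Expect this behaviour with cryo-EM models too, checking its size on held-out receptor families. Estimate the values with the interior included.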